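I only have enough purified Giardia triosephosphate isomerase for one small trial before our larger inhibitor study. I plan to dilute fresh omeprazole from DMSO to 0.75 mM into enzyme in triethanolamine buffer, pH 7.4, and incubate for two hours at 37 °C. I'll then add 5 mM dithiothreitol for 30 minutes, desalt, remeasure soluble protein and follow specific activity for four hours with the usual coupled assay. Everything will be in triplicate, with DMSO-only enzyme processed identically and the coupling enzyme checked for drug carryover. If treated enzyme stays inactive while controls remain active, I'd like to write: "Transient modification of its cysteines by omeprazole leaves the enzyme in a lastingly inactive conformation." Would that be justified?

The proposed sentence needs omeprazole to cause the inactivation, the inactivity to persist, and the modification to be gone while it persists.

The design handles the first two well. Identically processed DMSO controls cover solvent and thermal damage, remeasuring soluble protein accounts for material lost, and the carryover check protects the coupled assay. Omeprazole activates faster in acid, but slow activation at pH 7.4 would chiefly risk a weak effect, and would not explain away a positive one.

The word "transient" has less support. It rests on the expectation that omeprazole forms mixed disulfides and that dithiothreitol removes them. A 5 mM treatment should reduce an exposed disulfide, but an adduct buried in a pocket, or enclosed as the protein rearranges, could survive 30 minutes under native conditions. Nor is it established that every product of two hours with 0.75 mM drug is a reducible disulfide. Desalting removes only free compound, and nothing in the plan examines what remains attached.

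This matters because an enzyme that still carries drug would give exactly the anticipated result: soluble protein, inactive for four hours, beside active controls. That would be ordinary persistent covalent inhibition, a simpler explanation than conformational memory and one that would send the larger study in a different direction. Longer reduction or further activity readings could not distinguish the two if activity stayed low.

The trial is worth running, but activity alone would not justify the sentence. I recommend reserving a few micrograms of treated and control enzyme, before dithiothreitol and after desalting, for intact-protein mass spectrometry without further reduction. A lasting structural change becomes a reasonable interpretation only if adducts appear and the protein then returns to its unmodified mass while remaining inactive. Until then, the result should read: "Omeprazole caused inactivation that was not reversed by dithiothreitol and desalting over four hours of follow-up."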